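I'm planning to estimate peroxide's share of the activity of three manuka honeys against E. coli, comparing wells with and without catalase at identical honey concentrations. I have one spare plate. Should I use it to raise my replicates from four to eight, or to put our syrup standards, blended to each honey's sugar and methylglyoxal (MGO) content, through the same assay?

Most people would worry about osmotic inhibition, but your paired wells contain equal sugar, so it won't create a difference between them.

I'd look harder at treating one reagent's effect as one component's contribution. If the reagent touches a second route to the outcome, both end up in the difference, and replication cannot separate them. Neuroscientists see this with T-type calcium channel blockers, which also shrink the voltage spike that opens other channels, probably exaggerating the T-type share.

Your second route is MGO. Catalase can partly relieve its inhibition, though nobody is sure how, so your peroxide estimate may be too high.

Use the plate for the standards, with and without catalase, diluted exactly like the honeys. Include 1–4% w/v and read for 24 hours, because these doses mostly postpone growth. Time each well to 10% of the untreated maximum density, and subtract the time for broth with the same catalase treatment. Claim a peroxide contribution only where catalase shortens the honey's delay more than its standard's, beyond replicate error.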